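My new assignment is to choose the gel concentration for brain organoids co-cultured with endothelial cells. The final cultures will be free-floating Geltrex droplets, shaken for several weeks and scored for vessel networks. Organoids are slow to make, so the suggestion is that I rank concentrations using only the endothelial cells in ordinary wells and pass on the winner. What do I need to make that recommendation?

A ranking like this comes from cells in gel that rests on plastic, contains no tissue and never gets picked up. Under those conditions, 40% Geltrex gives dense networks and 80% gives hardly any connections. I would be tempted to cross off 80%.

But cerebral organoids embedded with the same cells at 80% develop surface networks, so failure in a well can't be my reason to exclude it. The wells also tell me nothing about handling. Organoids in 60% generally carry more branched networks, but their droplets break easily when collected and shaken. At 95%, the vessels are wider, sparser and broken up. That leaves 80% as a serviceable compromise, whether or not it is the very best value for our line.

I need evidence from actual droplets before going softer. I'll embed about ten organoids each at 60% and 80% with equal cell numbers, add an 80% group without endothelial cells in matching medium, tally breakages and stain for CD31 at day 40. My recommendation is 80% unless 60% both survives and makes better networks.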